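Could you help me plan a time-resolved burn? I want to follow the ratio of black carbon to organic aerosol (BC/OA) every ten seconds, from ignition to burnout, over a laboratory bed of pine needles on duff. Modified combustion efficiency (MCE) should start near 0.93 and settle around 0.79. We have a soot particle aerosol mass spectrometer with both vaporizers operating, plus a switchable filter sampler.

Build the whole trace from C₁⁺–C₄⁺ (m/z 12, 24, 36 and 48), which gives BC/OA consistent with thermal-optical analysis in both flaming and smoldering smoke. Summing all clusters works at your starting MCE. During smoldering, however, larger clusters make up some 90% of apparent BC, so your late ratios would run high. Laser charring is the leading explanation, although organic interference remains possible.

1. Collect separate flaming, transition and smoldering filters. The transition needs its own because neither sum has been validated at intermediate MCE.
2. Run NIOSH-870, correct for adsorbed vapor, and calculate elemental carbon/(1.8 × organic carbon).
3. During steady smoldering, toggle the laser and compare high-resolution C₅⁺ and larger peaks per unit OA. If they survive with it off, try refitting or subtracting the laser-off signal scaled to laser-on OA.
4. Calculate BC/OA from both sums over each filter period.

Retain the full sum if it matches throughout. If only the short sum does, plot that, and wherever neither matches, report the filter value for that period.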